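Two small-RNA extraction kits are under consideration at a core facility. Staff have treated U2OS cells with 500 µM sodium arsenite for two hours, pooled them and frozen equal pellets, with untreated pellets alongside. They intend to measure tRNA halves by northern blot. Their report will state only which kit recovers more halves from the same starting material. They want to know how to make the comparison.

Write the band signal as S = k × H × r, where H is the amount of halves in a pellet, r is the fraction recovered and k is the detection factor.

Treatment sets H through two events: RNases leave RNH1, and oxidation inhibits the RTCB ligase. Arsenite causes the former, peroxide the latter and menadione both. Trouble arises when H is read as evidence of oxidation, because N-acetylcysteine fails to prevent arsenite's cleavage. That question needs 100 µM menadione for 2 hours, whose effect the antioxidant does abolish.

Here the report concerns recovery from identical pellets. H is shared, and on one membrane so is k. It follows that S₁/S₂ = r₁/r₂, and the origin of the halves cancels out. The arsenite pellets are suitable.

Extract replicate pellets with each kit, load equal fractions of the eluates, probe for 5′ tRNA-Gly-GCC halves, and divide the mean background-subtracted signals. Expect only about 1–2% of tRNA to be cleaved. Experience varies across labs, so first check that a treated pellet gives a measurable band above an untreated one.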